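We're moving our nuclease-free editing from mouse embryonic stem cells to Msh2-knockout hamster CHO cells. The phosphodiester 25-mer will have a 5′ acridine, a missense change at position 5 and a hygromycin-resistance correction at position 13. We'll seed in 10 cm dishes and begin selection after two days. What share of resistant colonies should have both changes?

I would budget for a small minority. Your protection is at the tip, while the connection you depend on is internal. Guarding a strand's end does nothing to prevent a break further along, and selection recovers only the piece that it needs.

In the mouse cells, the outer change is separated from the correction, probably by an endonuclease, and only about one colony in ten keeps it. Acridine improves yield with little effect on that proportion. I suspect CHO will be similar, so full dishes could conceal a shortage of useful clones.

To find out, add an oligo with phosphorothioates on the three bonds immediately following the missense base, from position 5 through to 8. That placement brings retention to around 90% in mouse cells. Make position 13 a locked nucleic acid in both oligos, plate generously, and sequence a couple of dozen colonies from each to get your own figures.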